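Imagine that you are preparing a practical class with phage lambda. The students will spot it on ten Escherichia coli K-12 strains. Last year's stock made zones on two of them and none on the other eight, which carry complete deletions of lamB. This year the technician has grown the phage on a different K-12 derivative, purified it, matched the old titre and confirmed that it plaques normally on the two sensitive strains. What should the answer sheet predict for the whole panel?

Keep the prediction at two out of ten, and run your normal trial plate before the class.

Now, there are times when a change of propagation strain should make you much less confident. If a phage can enter the resistant cells and is then stopped by restriction, modifications acquired in its previous host may decide whether it survives. Stocks with identical genomes can then differ severalfold in the number of strains they inhibit, however well you purify them.

But look at why these eight strains resist. The lamB gene encodes the outer membrane protein that lambda uses as its receptor, and they have lost that gene entirely. The phage has no way to deliver its DNA, so the methylation of that DNA never gets a chance to matter. Growing lambda in another strain does not put a receptor back on these cells. As for the remaining two, the technician has already shown that they are sensitive.

So use the one stock, include a buffer control, and expect the same two positives.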